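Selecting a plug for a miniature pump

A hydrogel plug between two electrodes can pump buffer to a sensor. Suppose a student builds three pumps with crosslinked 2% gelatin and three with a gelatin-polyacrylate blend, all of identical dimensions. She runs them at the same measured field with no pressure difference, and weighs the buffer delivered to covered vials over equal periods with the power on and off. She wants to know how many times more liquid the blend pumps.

Comparisons between gels can mislead when flow is inferred from a tracer, since larger molecules may move slower in gelatin but faster in an anionic blend. Support for that effect is limited and mixed, so check several sizes whenever you rely on tracers.

This student weighed the liquid itself, and liquid is what she wants to deliver. The usual calculation therefore stands. Subtract the unpowered mass from the powered mass, then divide by buffer density and collection time. Average these flow rates for each material and report their ratio with its uncertainty.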